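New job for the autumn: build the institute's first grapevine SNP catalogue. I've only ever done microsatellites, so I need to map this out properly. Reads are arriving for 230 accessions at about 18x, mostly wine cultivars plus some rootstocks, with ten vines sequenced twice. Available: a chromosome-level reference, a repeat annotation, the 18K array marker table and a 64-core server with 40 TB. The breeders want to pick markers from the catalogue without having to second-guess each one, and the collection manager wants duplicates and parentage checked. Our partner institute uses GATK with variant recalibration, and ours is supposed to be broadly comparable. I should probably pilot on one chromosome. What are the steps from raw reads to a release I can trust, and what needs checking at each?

I'd use GATK joint calling and release two tiers: all passing SNPs, and a strict subset for breeders. Get your partner's reference version and settings first, since a shared assembly matters most for comparability.

- Check and trim reads with fastp and MultiQC, looking for low yield and odd GC content.
- Align with BWA-MEM2, add read groups and mark duplicates. Flag samples below 10x or with skewed allele balance suggesting contamination. Expect rootstocks to map less well, as they derive from other Vitis species.
- Run HaplotypeCaller in GVCF mode, then GenomicsDBImport and GenotypeGVCFs by interval, checking missingness and heterozygosity per sample.
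- Remap the 18K flanking sequences, keeping unique hits with matching alleles and holding back a fifth. From the rest, drop markers with QD < 2, FS > 60, MQ < 40 or SOR > 3 in your raw calls, checking these cutoffs against your distributions and counting the survivors. Real markers can be poorly called in your reads, and keeping those makes recalibration (VQSR) accept similar artifacts.
- Run VQSR on the raw callset with the survivors as truth and training (prior 15, four Gaussians, with QD, FS, SOR, MQ and both rank sums).
- Compare the 99 and 99.5 tranches with standard hard filters on held-out recovery, Ti/Tv and replicate agreement. The training set is small, so use hard filters if the model is unstable, and check that rootstock variants aren't disproportionately lost.
- Set genotypes below DP 8 or GQ 20 to missing. Aim for about 99% replicate concordance at non-reference genotypes.
- Run KING, calibrating the duplicate threshold on your ten pairs. Parent and offspring show kinship near 0.25 with almost no opposite homozygotes. Sports and clones will look like duplicates, so cross-check against collection records and microsatellite profiles.

For breeders, keep biallelic SNPs outside repeats with normal depth, 95% call rate, minor allele frequency above 0.05 and unique flanks free of common variants for about 50 bases each side. Grapevine is so diverse that you may need to relax this to the primer sites. Test 50 to 100 by KASP before release, and publish flanks, allele frequencies, software versions and filters.

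For the pilot, align to the whole genome and restrict only the calling, or reads from elsewhere will create false SNPs. Your storage is ample with CRAM, but allow several weeks of computing.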